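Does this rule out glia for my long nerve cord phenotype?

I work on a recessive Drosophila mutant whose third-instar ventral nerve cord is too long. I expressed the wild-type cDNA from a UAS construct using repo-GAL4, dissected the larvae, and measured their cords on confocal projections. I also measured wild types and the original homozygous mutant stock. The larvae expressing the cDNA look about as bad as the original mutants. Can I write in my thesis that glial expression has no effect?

So far you can write only that normal length was not restored. You still need mutants carrying repo-GAL4 without the cDNA.

The driver is a homozygous lethal insertion in repo, a gene that controls glial differentiation. In a susceptible mutant, one copy can lengthen an already long cord by nearly half. If that happens in yours, getting back to the original mutant length would be a substantial recovery. The evidence for this enhancement is thin and limited to one background, so test it in your own stocks.

1. Raise wild types (W), homozygous mutants with one driver copy (D), and homozygous mutants with one driver copy and one UAS-cDNA copy (R) side by side. D is the group that decides your question. Give D and R the same driver chromosome and the same imaging reporter.
2. Exclude larvae with Tubby balancers, since their short bodies reduce cord elongation.
3. Calculate the difference in mean length, D − R, and its confidence interval. The fraction rescued is (D − R)/(D − W). A partial rescue may include correction of the driver's contribution, so it does not alone show repair of the original defect.
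4. Include plain mutants (M) if you can. D − M estimates the driver's effect. Your present comparison is R − M = (D − M) − (D − R), which comes to zero both when nothing happens and when rescue cancels enhancement.
5. Add UAS-only mutants to check for leak, and driver-carrying wild types to see whether the driver acts alone.
6. Confirm with an independent driver, checking where else it is active. For instance, gcm-GAL4 also drives in hemocytes, so it cannot establish glial action.

If D and M agree within a narrow interval, your original baseline was adequate. If they differ, use D, and test an independent repo allele before blaming repo dosage, since GAL4 itself or a linked variant could be responsible.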